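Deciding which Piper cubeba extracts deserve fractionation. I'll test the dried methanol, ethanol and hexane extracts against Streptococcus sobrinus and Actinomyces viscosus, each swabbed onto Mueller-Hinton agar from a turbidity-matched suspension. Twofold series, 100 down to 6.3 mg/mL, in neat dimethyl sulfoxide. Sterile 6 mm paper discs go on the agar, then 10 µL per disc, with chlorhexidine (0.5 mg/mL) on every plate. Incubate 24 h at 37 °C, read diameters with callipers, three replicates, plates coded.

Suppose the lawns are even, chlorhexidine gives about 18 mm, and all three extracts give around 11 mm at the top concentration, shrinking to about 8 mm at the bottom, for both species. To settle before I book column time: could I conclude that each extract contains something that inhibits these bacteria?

A clear zone records any diffusible substance that prevents growth, and each disc carries about 11 mg of dimethyl sulfoxide alongside at most 1 mg of extract. The solvent therefore deserves consideration, since it inhibits bacteria at high concentrations. However, 10 µL dilutes quickly into agar and ordinarily leaves little or no clearing beyond the disc.

If the extracts were inert, every disc would deliver essentially the same solvent dose, and the zones would stay constant across the series, or grow slightly as the extract was diluted. Instead, they shrink from 11 to 8 mm. Even if solvent explained the whole 8 mm zone, it could not explain the increase with extract concentration. A solvent-only disc would show whether the weakest doses are active in their own right.

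Diameter also depends on diffusion, and oily constituents move poorly through agar. This could understate activity or conceal differences between extracts, but it would not create the trend.

Yes, the results would support the conclusion that each extract contains something inhibitory to both species under these conditions. All three are reasonable candidates for fractionation, although similar zones do not establish equal potency or different active compounds. Broth minimum inhibitory concentrations would best decide which goes on the column first.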